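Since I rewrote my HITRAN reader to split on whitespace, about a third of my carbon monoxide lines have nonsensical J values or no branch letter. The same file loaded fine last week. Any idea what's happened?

The whitespace split is almost certainly the cause. HITRAN's 160-character records are fixed width, with no delimiters, so neighbouring values touch whenever one fills its field. A negative pressure shift runs into the temperature exponent, a lower-state energy of 10,000 cm⁻¹ or more runs into the self-broadened width, and a three-digit J joins its branch letter. The number of tokens therefore varies, and on some lines you read the wrong item as J or the branch.

Restore last week's reader if you have it, or go back to slicing by position. In Python, the CO branch letter is line[117] and the lower-state J is int(line[118:121]). The upper J is one higher for R lines and one lower for P lines. The upper local quantum field is normally blank for CO, so nothing is missing there.

For the other fields, use [0:2] for the molecule, [2:3] for the isotopologue, [3:15] for wavenumber, [15:25] for intensity and [25:35] for Einstein A. The air and self widths are [35:40] and [40:45], lower-state energy is [45:55], the temperature exponent is [55:59] and the pressure shift is [59:67]. The upper and lower vibrational labels are [67:82] and [82:97]. Remove only the line ending before slicing, because CO records begin with a space and strip() would move everything by one column.

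To confirm the repair, check that every record has 160 characters and that the ordinary dipole lines all read P or R. For the main isotopologue in its ground vibrational state, the lower-state energy should be close to 1.9225 times J(J+1) cm⁻¹ at modest J. Regenerate anything you've calculated since the rewrite, as some misread values may have looked plausible.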